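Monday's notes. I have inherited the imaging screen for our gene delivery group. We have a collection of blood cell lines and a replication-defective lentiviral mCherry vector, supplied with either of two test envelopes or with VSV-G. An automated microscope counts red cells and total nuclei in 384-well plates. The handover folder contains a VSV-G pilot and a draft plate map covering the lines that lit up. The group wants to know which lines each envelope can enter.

What does a dark pilot well tell me? Red fluorescence needs both entry and a working core. A line could fail only at VSV-G entry and be an excellent target for another envelope, so the draft map may omit our most useful positives.

First, I will restore the missing lines and give every line every envelope, at equal cell numbers. With only two test envelopes, I should add a broadly active control using another receptor, such as amphotropic envelope on the same core.

Second, I will set each line's threshold from replicate wells receiving dose-matched envelope-free particles.

Third, I will retain a line whenever any envelope reproducibly clears that threshold. A test envelope counts as much as a control, because either demonstrates that the core works. Failures with other validated stocks then point to entry. Lines that stay dark throughout are unresolved. Each unrelated envelope that fails makes a later block more plausible, but I would need an independent entry assay to locate it.

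Fourth, I will reimage negatives a few days later for delayed signal and repeat saturated wells at a tenth of the dose, or lower if necessary. Where just one envelope works, I will check specificity by antibody blocking or receptor knockdown.

Fifth, I will convert the red fraction p to m = −ln(1 − p), then calculate T = (m − m_background)/v for stock volume v. I will report log10(T_line/T_reference) against one susceptible line given the same stock, with upper bounds for undetected entry. VSV-G gets its own column, since dividing by it would reward lines for resisting it.

The evidence behind this reasoning is thin and comes from VSV cores, and the formula is only a convention. I will check that T holds steady across dilutions. My table will make no claim about replication of the envelopes' parent viruses.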